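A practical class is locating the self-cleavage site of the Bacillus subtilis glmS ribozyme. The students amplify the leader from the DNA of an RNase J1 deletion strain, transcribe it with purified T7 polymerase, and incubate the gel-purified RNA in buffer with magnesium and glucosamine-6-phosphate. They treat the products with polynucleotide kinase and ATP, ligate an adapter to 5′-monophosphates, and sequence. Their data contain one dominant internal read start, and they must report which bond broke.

**Question 1. Under what conditions would a glmS peak lie away from the cut?**

This happens when the RNA is cleaved inside B. subtilis cells lacking RNase J1 and then ligated directly. The ribozyme's 5′-hydroxyl product cannot accept an adapter. An unidentified cellular activity removes two nucleotides and leaves a monophosphate, so reads pile up at +3, where +1 denotes the first nucleotide after the break.

**Question 2. Does the class's experiment meet those conditions?**

It does not. The mutant supplied only the DNA template. The RNA was made and cleaved with purified components, so it never met the trimming activity. The kinase simply phosphorylated the original end, making it ligatable without changing its length.

**Question 3. What should the students report, and how can they check it?**

They should take the dominant internal read start as +1 and report cleavage immediately before it, with no offset. As a routine control, they can omit glucosamine-6-phosphate. The peak should then weaken greatly relative to the signal from uncut RNA.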